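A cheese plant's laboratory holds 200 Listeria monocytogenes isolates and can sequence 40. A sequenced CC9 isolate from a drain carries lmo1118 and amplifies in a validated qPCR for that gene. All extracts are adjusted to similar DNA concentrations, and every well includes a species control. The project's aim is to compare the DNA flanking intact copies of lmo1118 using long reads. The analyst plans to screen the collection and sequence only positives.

A qPCR signal reports that its target sequence is in the tube. Whether negatives can be discarded depends on how that sequence relates to what is being sought.

Start with the ways a negative arises. The reaction may have failed, the primer or probe sites may differ, or the gene may be absent. The species control reveals poor extracts and general reaction failure, and assay validation addresses known sequence variation. That leaves absence as the ordinary explanation for a valid negative.

Next, divide the isolates lacking the gene into unrelated lineages and CC9 members that have lost it. The second group matters when tracing a strain, because an isolate can lack lmo1118 and still be nearly identical to the reference. In that work, the gene stands in for ancestry, and exclusion requires positive assignment to another clonal complex.

Here the aim is to examine the DNA beside intact copies of the gene. An isolate qualifies by carrying it. Neither group of negatives has a copy to examine, so telling them apart cannot add an eligible isolate. The analyst's plan is therefore right, and it proceeds as follows.

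1. Run known carriers, known noncarriers and a blank to confirm the Ct cutoff at the working DNA concentration.
2. Test all 200 extracts for lmo1118.
3. Repeat ambiguous reactions and those with a failed species control, extracting again if needed.
4. Leave valid negatives out, with no further lineage assays.
5. Sequence all positives if there are 40 or fewer. Otherwise, choose 40 across locations and dates.
6. Confirm that each copy is intact, and compare its flanks using reads that span the region, since nearby repeats can disrupt assembly.

Report the findings as a description of the gene's surroundings in the sequenced carriers.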